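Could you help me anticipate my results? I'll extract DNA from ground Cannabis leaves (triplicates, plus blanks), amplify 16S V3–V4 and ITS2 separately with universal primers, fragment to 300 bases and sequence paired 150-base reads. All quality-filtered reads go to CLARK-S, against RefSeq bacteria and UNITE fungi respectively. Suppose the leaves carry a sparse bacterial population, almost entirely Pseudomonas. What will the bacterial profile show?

Ground leaves yield mostly plant DNA, including many plastid and mitochondrial genomes per cell. Both organelles descend from bacteria, and universal V3–V4 primers amplify their ribosomal genes, especially those of chloroplasts. With sparse bacteria, host templates could supply roughly 95% or more of the reads. Quality filtering will retain these, and blanks will not reveal them.

A bacterial RefSeq database offers no Cannabis organelle entry. CLARK-S will therefore leave those reads unclassified or assign them to bacterial relatives. Confusion between bacterial and fungal sequences should be minor by comparison, because 16S and ITS2 are dissimilar, amplified separately and searched against separate databases.

The profile will most likely appear dominated by Cyanobacteria, which are really chloroplasts, possibly alongside Alphaproteobacteria representing mitochondria. Pseudomonas will be a small fraction and may be hard to distinguish from reagent contamination. All three replicates could agree on this misleading result. Remove reads matching Cannabis organelle genomes before classification, or use a database such as SILVA that labels them, then compare the remainder with the blanks. Because few bacterial reads may survive, it is better also to add plastid and mitochondrial PNA clamps or use chloroplast-avoiding primers such as 799F with 1193R.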